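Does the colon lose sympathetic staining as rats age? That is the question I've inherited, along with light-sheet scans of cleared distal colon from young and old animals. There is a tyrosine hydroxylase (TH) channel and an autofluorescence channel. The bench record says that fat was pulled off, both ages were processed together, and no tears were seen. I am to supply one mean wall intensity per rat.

Pulling off fat could also lift the outer muscle and its myenteric plexus. If that happened more at one age, a standard outline would give me a false aging effect. The absence of tears doesn't reassure me, because stripped gut can look normal in the dish and almost normal on screen.

My first job, with ages concealed, is a 3D surface model of every colon in both channels. I'll turn each one through a full circle, hunting for patches where muscle gives way to submucosa, and verify those in slices. I'll measure only where the myenteric and submucosal networks are both whole, dropping specimens with no such stretch. Dim wall with all its layers stays, since that could be aging itself.

I also need TH showing while I trim. Brilliant nerve bundles from the mesentery can hug the wall and slip inside an autofluorescence boundary, so I'll remove whatever bundles I can trace from outside. With mucosa and lumen excluded, each rat's value is its total masked TH divided by the masked volume.

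The supporting examples come from newborn mice and give no size for either bias. For rats, I'll compare values before and after trimming, and check whether one age loses more tissue.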